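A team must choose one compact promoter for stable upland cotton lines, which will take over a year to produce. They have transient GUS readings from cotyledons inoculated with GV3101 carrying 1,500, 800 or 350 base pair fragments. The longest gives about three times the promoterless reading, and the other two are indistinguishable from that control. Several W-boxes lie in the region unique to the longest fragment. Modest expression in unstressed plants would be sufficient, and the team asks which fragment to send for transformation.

Question 1. Do these readings justify discarding the shorter fragments?

They do not. GV3101 can forfeit about 90% of the attainable signal in this tissue, so a perfectly adequate promoter could be hidden in background.

Question 2. What should be done before choosing?

Repeat the whole series in LBA4404, which should yield around ten times as much activity as GV3101 and four times as much as EHA105. Support for those factors is slim, so include the longest fragment in GV3101 as a check. Use intron-containing GUS and at least three seedlings each. Express activity as 4-MU per minute per milligram of protein, less the same-strain promoterless control.

Question 3. If the longest fragment still wins, is it the right one to send?

It may not be. LBA4404 heightens wound-responsive transcription, as does Silwet L-77, and W-boxes could give that fragment an advantage that disappears in uninfected plants. Repeat the decisive comparison using EHA105 with 0.01% Tween 20, checking GhWRKY40 against GhUBQ7 relative to untreated seedlings. Send the shortest fragment that retains sufficient activity under these milder conditions.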